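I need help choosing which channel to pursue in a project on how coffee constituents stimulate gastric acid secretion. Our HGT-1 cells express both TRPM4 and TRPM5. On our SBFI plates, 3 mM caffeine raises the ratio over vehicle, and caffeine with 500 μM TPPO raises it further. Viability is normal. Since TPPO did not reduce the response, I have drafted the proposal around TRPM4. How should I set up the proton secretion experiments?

Keep TRPM5 in the proposal, because your plates cannot exclude it. In HGT-1 cells, 500 μM TPPO produces a sodium signal of its own, about the size of caffeine's, without any warning from viability tests. Expect the mixture to give roughly twice the caffeine response, even though silencing TRPM5 takes most of that response away. Switching drugs will not settle the choice, since nicotine lowers resting sodium and 9-phenanthrol overlaps SBFI's spectrum and washes out incompletely.

Choose your targets by knockdown, then move on to secretion.

1. Prepare TRPM4-silenced, TRPM5-silenced, mock and non-targeting groups. Check them by qPCR. Losing roughly half the transcript can be enough.
2. Treat each group with vehicle and with 3 mM caffeine. Read SBFI every five minutes at 340/380 nm excitation and 500 nm emission. The rise is only a few percent, so use six wells per condition in at least four independent experiments.
3. From the 30-minute ratios, calculate response = R(caffeine)/R(vehicle) − 1, then inhibition = 1 − response(knockdown)/response(non-targeting). Pursue every channel whose loss reproducibly reduces the response, and budget for both.
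4. Confirm that the rise vanishes in sodium-free buffer and that histamine, which uses another pathway, does not produce it. If the proposal needs sodium amounts, use elemental mass spectrometry, because SBFI percentages are not concentration changes.
5. Measure proton secretion separately in the same four groups, each with vehicle and caffeine. Compare the caffeine-evoked increase in silenced cells with that in controls.

Plan the replication for that last step around a modest effect. Knockdown may remove half or more of the sodium response while lowering secretion by only a tenth to a third.

TRPM5 blockers can still reduce caffeine-evoked secretion in these cells, so they may provide supporting evidence there. The TPPO problem is established only for one line, one high dose and the sodium readout. Include blocker-only wells to check each assay.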